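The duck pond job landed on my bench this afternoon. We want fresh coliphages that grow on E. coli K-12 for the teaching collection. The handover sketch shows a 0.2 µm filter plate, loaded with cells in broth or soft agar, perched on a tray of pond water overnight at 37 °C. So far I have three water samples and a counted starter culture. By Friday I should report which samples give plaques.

Would letting the wells evaporate draw more phage in? There's no need, since even closed, host-free wells can approach the reservoir's concentration. With just a lid, the wells can shrink although their undersides stay wet, leaving weaker broth yields and no phage from agar.

So I'm sticking adhesive PCR film down around each well, airtight, without squeezing the membranes. Limited air won't stop amplification. Whether film blocks evaporation, drainage or both is unresolved, but I can compare tonight's fill levels with tomorrow's. Any drop means fixing the seal before I call a sample negative.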